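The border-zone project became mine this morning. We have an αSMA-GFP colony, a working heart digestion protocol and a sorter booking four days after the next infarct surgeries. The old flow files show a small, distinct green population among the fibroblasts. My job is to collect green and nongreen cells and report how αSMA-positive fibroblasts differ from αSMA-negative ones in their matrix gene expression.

The plan assumes that a dark cell lacks αSMA. On day 4, I should expect the reporter to find only about a fifth of the protein-positive cells, although most cells it finds are genuine. The rest would blur my comparison, however tightly I gate. Lag is the likely cause, but the evidence is slim, so I need my own numbers.

First, I will run a day 4 pilot, co-staining GFP and intracellular αSMA in fibroblasts after excluding immune, endothelial and mural cells. Thresholds will come from injured nontransgenic hearts, fluorescence-minus-one controls and uninjured fibroblasts, all processed identically.

Second, I will measure s, the fraction of αSMA-positive cells that are green; v, the fraction of green cells containing αSMA; and p, the fraction of fibroblasts containing αSMA. Contamination of the negative gate is c = p(1 − s) / (1 − ps/v). Supposing p = 0.5, s = 0.2 and v = 0.9, my comparator would be 45% myofibroblasts. Since c rises with p, I must calculate it even if s looks good.

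Third, I will choose the design. If s and v exceed 90% and c is below 10%, which are only working targets, I can sort live on GFP. Otherwise, I could validate day 10, when both measures should be high, although the scar will be older.

If day 4 is essential, I will sort on the protein. I will apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors. I will collect antibody-positive and antibody-negative cells, excluding green cells from the latter. This route needs its own RNA quality pilot and fixation-compatible extraction and libraries. If we need early cells alive, I will report reporter-positive cells versus a mixed population.

Finally, I will check αSMA protein and Acta2 RNA in both fractions before sequencing, looking hardest at the negative one.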